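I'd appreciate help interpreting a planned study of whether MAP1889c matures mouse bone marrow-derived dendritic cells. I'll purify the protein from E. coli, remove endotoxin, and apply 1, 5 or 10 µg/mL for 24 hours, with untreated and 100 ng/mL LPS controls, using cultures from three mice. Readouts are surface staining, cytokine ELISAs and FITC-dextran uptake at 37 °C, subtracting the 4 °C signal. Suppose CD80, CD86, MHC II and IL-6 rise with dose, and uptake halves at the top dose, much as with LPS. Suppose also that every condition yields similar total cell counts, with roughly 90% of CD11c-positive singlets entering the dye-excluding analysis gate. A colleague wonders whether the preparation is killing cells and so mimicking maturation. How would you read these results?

Your colleague's idea can be checked by following where dead cells would go. Cells that disintegrated, washed away or stayed on the plate would lower the total count, while recovered dead cells would take up dye and fall outside the gate. Neither measure changes. Halving uptake would require roughly half the gated cells to be incapacitated while still excluding dye. Early apoptosis on that scale is unlikely at 24 hours without extra dead cells appearing.

Dextran is washed away, stuck to the surface or internalized. The 4 °C subtraction accounts for surface binding, leaving mainly uptake by live cells. Endosomal acidity dims FITC, but would not explain the higher CD80, CD86 and MHC II. Gating excludes dead cells that bind antibodies nonspecifically, and IL-6 reaches the medium mainly through new synthesis, with little stored to leak out.

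The protein's source leaves a separate question, since some endotoxin could accompany it through cleanup. Delivering an active 1 ng/mL of LPS at your top dose would take roughly 1 EU per µg of protein. Effective removal should leave much less, which you can confirm by assaying the final preparation with a spike recovery control.

I would read these results as dose-dependent phenotypic maturation induced by your MAP1889c preparation, with the expected fall in antigen uptake. The similar counts and roughly 90% viability give no support to killing as the explanation.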